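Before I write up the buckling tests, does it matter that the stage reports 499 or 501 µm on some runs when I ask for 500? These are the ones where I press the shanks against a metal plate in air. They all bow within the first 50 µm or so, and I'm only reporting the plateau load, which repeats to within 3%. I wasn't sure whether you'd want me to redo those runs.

No, it doesn't matter, and there's no need to redo those runs. The shanks bow within about 50 µm, so by 500 µm they are well onto the plateau, where load barely changes with travel. A 1 µm difference is only 0.2% of the move, and its effect on the load will be far below your 3% repeatability. A readout that differs by that much is ordinary stage rounding or settling.

Keep all the runs and go ahead with the write-up. Give the travel as a nominal 500 µm, and report the plateau load as a mean and standard deviation with the numbers of shanks and runs. Include the unsupported length and whether the tip stayed put or slid on the plate, since both strongly affect buckling load and readers will need them to compare results.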